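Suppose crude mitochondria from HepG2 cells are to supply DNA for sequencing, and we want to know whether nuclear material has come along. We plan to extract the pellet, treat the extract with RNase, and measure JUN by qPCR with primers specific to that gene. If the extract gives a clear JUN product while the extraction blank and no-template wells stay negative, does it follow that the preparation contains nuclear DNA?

A marker's signal in a mitochondrial pellet arises from two sources: signal = resident amount + carryover. It proves carryover only when the resident amount is zero. On a western blot of HepG2 fractions, c-Jun and Jun-D break that condition, because both proteins also occupy mitochondria. Here, however, the measured molecule is the JUN gene, which lies on a nuclear chromosome and is absent from the mitochondrial genome. The resident term is zero wherever the protein travels, leaving signal = carryover. Report the preparation as containing nuclear DNA.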